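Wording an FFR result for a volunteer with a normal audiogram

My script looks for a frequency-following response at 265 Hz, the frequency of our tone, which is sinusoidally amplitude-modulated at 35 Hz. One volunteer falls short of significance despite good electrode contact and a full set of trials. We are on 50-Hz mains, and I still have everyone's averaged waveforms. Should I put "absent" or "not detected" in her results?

Best answer: Write neither yet. Your tone also carries energy at 265 ± 35 Hz, and healthy people sometimes respond detectably at such a sideband without a carrier peak. That still counts as an FFR.

Discard 300 Hz, which coincides with a power-line harmonic. Rescore every volunteer at 230 and 265 Hz, dividing each power by the mean across 20 adjacent noise-only bins. Either ratio exceeding 4.05 is sufficient, with two tests allowed for. Disclose the changed rule. If she misses both, use "not detected," which does not imply impairment.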